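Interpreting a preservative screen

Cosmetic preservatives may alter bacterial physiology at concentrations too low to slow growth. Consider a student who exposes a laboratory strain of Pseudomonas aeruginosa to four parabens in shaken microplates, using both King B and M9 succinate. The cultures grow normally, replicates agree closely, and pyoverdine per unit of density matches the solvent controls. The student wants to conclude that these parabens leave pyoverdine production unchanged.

So far, that conclusion holds only for microplates. Agreement between media cannot expose a limitation that all the wells share. Poor oxygenation may depress the controls enough to conceal inhibition, including losses of well over half that would be obvious in flasks.

The remedy is to repeat the exposure in shallow, well-shaken cultures, such as 10 mL of M9 succinate in a 100 mL Erlenmeyer flask at 180 rpm. Every paraben is tested at its highest screened concentration compatible with normal growth. Matched plates run alongside, and each format has solvent controls and at least three biological replicates, sampled at equivalent growth phases.

Supernatant absorbance at 405 nm is corrected with compound-only blanks and divided by density. Within each format, R is the treated value over the control value. A negative stands for these conditions when both confidence intervals for R exclude meaningful change. If only one format responds, both are reported and a dose series follows in that format.

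Evidence for this vessel effect is limited, and oxygen's role is unproven. Varying the fill of identical flasks helps test it.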